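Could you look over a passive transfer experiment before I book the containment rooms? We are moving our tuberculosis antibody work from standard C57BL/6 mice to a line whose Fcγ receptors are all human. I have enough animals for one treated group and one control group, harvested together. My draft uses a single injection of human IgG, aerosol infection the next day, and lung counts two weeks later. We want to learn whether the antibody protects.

Move your one harvest to about day 21. The shared genetic background does not guarantee the same early course of infection. Humanized mice may hold fewer lung bacteria at two weeks, with the gap largely closing by four, so your draft risks looking for a reduction from an already low starting point.

Give both groups their respective antibodies at 50 μg intraperitoneally on the day before infection, then repeat on day 10 to sustain exposure. You should finish ahead of the mouse response to human IgG, which usually takes four to five weeks. Paired baseline and terminal sera will let you confirm that.

Check your numbers against 16 × (SD/difference)² per group for 80% power, using log10 counts and this line's own SD. Base the conclusion on lungs, after confirming that control burdens could accommodate the expected drop. Handle undetectable spleen counts as left-censored.

This timing has only a narrow evidence base. When more animals become available, follow untreated mice of both strains from a shared exposure at two, three and four weeks.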